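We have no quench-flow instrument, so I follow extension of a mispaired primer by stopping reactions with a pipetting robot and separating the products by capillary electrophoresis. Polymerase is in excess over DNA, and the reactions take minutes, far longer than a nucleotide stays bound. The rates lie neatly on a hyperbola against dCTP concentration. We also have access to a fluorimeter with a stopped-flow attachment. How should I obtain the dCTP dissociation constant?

You need a separate binding measurement, because your electropherograms count only product. Even with such slow chemistry, the hyperbola's midpoint can lie severalfold to about tenfold above the net Kd. A second, loosely bound nucleotide may speed incorporation after the active site has filled.

Put a fluorophore on the fingers domain and confirm that activity and fidelity survive. Add excess DNA with a dideoxy-terminated primer, then titrate dCTP from far below your midpoint. Correct for dilution and inner-filter absorption before fitting the net Kd.

Next, collect stopped-flow binding rates at constant free magnesium and fit kobs = kclose[dCTP]/(Kground + [dCTP]) + kopen. Here Kground describes binding before the enzyme closes. The quantity Kground/(1 + kclose/kopen) should reproduce the titration result.

Repeat with your extendable primer, since removing the 3′-OH can alter binding, and fit those traces together with the robot's time courses by numerical integration. Add a second nucleotide only if simpler schemes fail, as that explanation rests on fitting for one enzyme and one mismatch. Until then, call your midpoint Km.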